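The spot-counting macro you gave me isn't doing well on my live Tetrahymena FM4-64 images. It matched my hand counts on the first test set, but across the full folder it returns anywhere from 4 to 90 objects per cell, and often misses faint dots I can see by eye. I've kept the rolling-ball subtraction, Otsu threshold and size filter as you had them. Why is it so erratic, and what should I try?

The likeliest culprit is the Otsu threshold I suggested. It recalculates for each image, so bright vacuoles or surface staining raise the cutoff and hide faint dots, while dim cells get their noise counted. Log the thresholds for the worst images, where low counts should match high cutoffs.

- Replace Otsu with a Gaussian blur (sigma about 1 pixel) and Find Maxima. Start the prominence at five times the cytoplasmic noise, tune it, then keep it fixed for matching acquisition settings.
- Count inside a cell outline shrunk to exclude the cortex, and mask ordinary food vacuoles.
- Keep only cells with few or no phagosome-sized bodies containing smaller vesicles. These collect FM4-64 and could skew counts. They increase with time under the coverslip, especially in polyethylene oxide, and may reflect stress, which masking wouldn't fix.
- Reject blurred cells, since movement smears faint spots away.

Validate against 15 to 20 hand-counted cells spanning the folder's brightness range. If spots are crowded, try TrackMate's LoG detector instead.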